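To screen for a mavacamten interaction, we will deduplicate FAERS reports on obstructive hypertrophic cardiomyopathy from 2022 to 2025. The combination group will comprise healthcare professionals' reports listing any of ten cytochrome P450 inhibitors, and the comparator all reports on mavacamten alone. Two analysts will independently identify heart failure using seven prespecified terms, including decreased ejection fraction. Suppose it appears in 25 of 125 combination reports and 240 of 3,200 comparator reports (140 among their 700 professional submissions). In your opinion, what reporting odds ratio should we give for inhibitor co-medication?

My first calculation uses all the reports. The odds of heart failure are 25/100 with an inhibitor and 240/2,960 without, giving a reporting odds ratio of about 3.1. That looks pharmacologically sensible, since inhibiting CYP2C19 or CYP3A4 raises mavacamten exposure and can depress systolic function.

But what does this number respond to? It measures how often a submitted report mentions heart failure, which depends on who writes it. A clinician with an echocardiogram is much better placed to record decreased ejection fraction than a patient describing dizziness. The combination group is entirely professional, while only 700 of the 3,200 comparator reports, about 22%, are. Having two analysts agree on the terms cannot remove that imbalance.

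Is it large enough to matter? Within the comparator, heart failure appears in 140 of 700 professional reports, or 20%, and in 100 of the other 2,500, or 4%. That is a fivefold difference with no inhibitor involved. If inhibitors did nothing at all, I would expect 20% of the 125 professional combination reports to mention heart failure. That is 25, exactly the number observed, so reporter type accounts for the whole apparent excess.

I also wonder whether a real interaction could be hidden. Pooling ten inhibitors may dilute a strong one with weaker ones, and prescribers may already have lowered the mavacamten dose. With only 25 events, that limits how reassuring a null result can be, but it does nothing to rescue the 3.1.

I would therefore restrict both groups to professional reports and give (25/100)/(140/560), a reporting odds ratio of 1.0, with a 95% confidence interval of about 0.62 to 1.61. The 3.1 should appear only as a crude figure confounded by reporter type. This screen shows no disproportionate reporting of heart failure with inhibitor co-medication, although it does not establish that the combinations are safe.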